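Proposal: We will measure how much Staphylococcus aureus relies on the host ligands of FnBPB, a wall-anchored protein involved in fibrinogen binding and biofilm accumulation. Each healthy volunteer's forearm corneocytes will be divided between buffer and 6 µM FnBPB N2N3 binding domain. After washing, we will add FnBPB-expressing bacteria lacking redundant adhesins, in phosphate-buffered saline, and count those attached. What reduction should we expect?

Review: Variation between volunteers is the usual objection to such assays, but here each person supplies their own buffer control.

My concern is that the competitor is cut from a protein that helps cells stick to one another. A competitor lowers binding only if it takes away more footholds than it provides. One with an affinity for its own kind can occupy every target and still leave the surface as adhesive as before.

Here the domain would cover the corneocyte's ligands, but might then catch the FnBPB on arriving bacteria. The count would understate the importance of those ligands, perhaps so badly that you would dismiss them.

Expect little or no reduction. On healthy corneocytes, this domain at 6 µM can leave adherence near the untreated level and produce visible clumps, even in saline without the zinc that helps related proteins associate. The evidence is limited, and bridging is only the proposed explanation.

Please make the main blocker the N2N3 domain of ClfB, a different adhesin that shares the ligand loricrin and does reduce adherence. Run it beside buffer, the FnBPB domain and the nonbinding ClfA domain, with all proteins at 6 µM for 40 minutes at room temperature. Wash, then allow the bacteria one hour at 37 °C. For every treatment, report both adherence relative to buffer and the fraction of bacteria in clumps.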